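A treatment can suppress the very signal by which we recognise a cell, so that cells still present are scored as missing.

Sensory hair cells in cultured mouse inner ear tissue are often counted by staining the protein MYO7A. High doses of the cancer drug cisplatin nearly erase that stain, probably by blocking protein synthesis, although the cells remain. The count suggests massive death, then rebounds once the drug is washed out.

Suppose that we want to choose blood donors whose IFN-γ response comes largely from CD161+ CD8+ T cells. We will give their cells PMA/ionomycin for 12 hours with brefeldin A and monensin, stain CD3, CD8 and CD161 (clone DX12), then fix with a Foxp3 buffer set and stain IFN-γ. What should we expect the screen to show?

Here too, identity is read only after a powerful treatment has had time to alter it.

| Role | Inner ear | Donor screen |
|---|---|---|
| Treatment | Cisplatin | PMA/ionomycin |
| Fading signal | MYO7A | Surface CD161 |
| Mistake | Surviving cells called dead | CD161+ producers called negative |

Expect too small a CD161+ share, which could lead us to reject suitable donors.

The remedies differ. The ear's marker is probably no longer being made, whereas CD161 apparently moves into the cell. At least some of it can be detected there, and DX12 still binds after this fixation.

Keep CD3 and CD8 in the surface step, following a viability dye. Fix, permeabilize and block Fc receptors, then add DX12 with anti-IFN-γ in permeabilization buffer for 30 minutes at 4°C. Wash twice in that buffer, and rank donors by the fraction of producers positive for combined surface and intracellular CD161.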